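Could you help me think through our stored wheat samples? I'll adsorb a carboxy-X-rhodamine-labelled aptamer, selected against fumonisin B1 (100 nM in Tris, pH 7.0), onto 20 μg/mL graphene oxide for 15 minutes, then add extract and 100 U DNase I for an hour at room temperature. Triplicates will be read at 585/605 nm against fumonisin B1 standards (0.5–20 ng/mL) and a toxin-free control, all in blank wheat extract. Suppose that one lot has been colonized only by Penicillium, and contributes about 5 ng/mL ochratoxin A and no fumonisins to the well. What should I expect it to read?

Expect it to read about the same as your toxin-free control, below the 0.5 ng/mL standard, and report it as fumonisin B1 not detected.

The signal depends on a target binding the aptamer and drawing it off the graphene oxide. DNase I then digests the freed aptamer, releasing the dye and letting the target act again. Without fumonisin, most of the aptamer stays adsorbed, quenched and protected.

Could ochratoxin A trigger that release instead? It would need either to bind the aptamer or to compete it off the surface. Binding is unlikely because the molecules are so different. Fumonisin B1 is a long, flexible aminopolyol with two tricarballylic acid side chains, whereas ochratoxin A is an aromatic chlorinated isocoumarin linked to phenylalanine. At 5 ng/mL, it is only about 12 nM, far too dilute for weak, incidental binding to matter.

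Its aromatic rings could adsorb to graphene oxide, but the graphene oxide outweighs it 4,000 to one, and each aptamer is held by many bases at once, so displacement should be negligible. Ochratoxin's own fluorescence is excited in the ultraviolet and will not appear at 585/605 nm. Ordinary wheat background is already accounted for by your matrix-matched standards and control.

The lot still contains ochratoxin A, so its negative fumonisin result does not make it fit for use.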